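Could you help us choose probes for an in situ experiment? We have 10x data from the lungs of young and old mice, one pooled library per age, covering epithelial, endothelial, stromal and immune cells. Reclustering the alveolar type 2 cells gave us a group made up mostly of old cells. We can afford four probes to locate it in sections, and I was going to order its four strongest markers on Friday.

Hold the order until you have checked whether those markers also rise in the old library's endothelial, stromal and immune cells. Ranking by strength can reward genes elevated throughout one library. Cmss1 and Cdk8 can behave this way in mouse data, shaping a cluster that your probes would never find in tissue.

1. Calculate old versus young fold changes within each lineage, and mark genes shifting over twofold in the same direction everywhere.
2. Treat isolated, unrelated hits as suspects. Preserve coherent programs, since aging can cause widespread inflammation.
3. Withhold the suspects, plus Cmss1, Cdk8, Gm42418, Malat1 and your routine exclusions, from the type 2 variable features. Leave the count matrix alone, then redo scaling, PCA and clustering.
4. Compare this with your original result. If the group persists with coherent markers, choose probes from those, skipping the suspects. If it dissolves, reconsider the experiment.

The named genes are implicated only by observation, so let your own comparison decide. Stain several independent mice per age, because these two libraries confound age with batch.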